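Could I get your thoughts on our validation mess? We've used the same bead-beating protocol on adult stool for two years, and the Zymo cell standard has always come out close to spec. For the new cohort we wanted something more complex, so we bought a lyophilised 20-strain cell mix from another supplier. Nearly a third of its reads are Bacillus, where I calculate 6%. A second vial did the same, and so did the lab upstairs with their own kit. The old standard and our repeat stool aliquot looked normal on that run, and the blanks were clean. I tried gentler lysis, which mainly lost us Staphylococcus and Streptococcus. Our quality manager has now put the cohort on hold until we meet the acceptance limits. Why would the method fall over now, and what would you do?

I doubt your method has fallen over. Your usual controls passed and another kit gave the same excess, which points to the new mix itself. If it's ATCC's MSA-2002, it can give several times the nominal Bacillus with otherwise sound methods, pushing the other shares down. The cause is uncertain, so I'd check three things:

- Your 6% could be on the wrong basis, though it's the right 16S figure for that product. Multiply each strain's cell fraction by its 16S copy number and renormalise, dividing by genome size first if starting from mass.
- The lot may contain more Bacillus than stated, especially if certified by colony counts, which miss dead cells and undercount chains. Ask for the counting method and lot-specific sequencing data.
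- Your classifier may be lumping relatives into Bacillus. Match the ASVs to the supplier's reference sequences.

Do the recalculation and ASV check today. If the gap remains, as I expect, shotgun sequence the existing extract or use digital PCR, since two kits can share a bias. Bacillus genomes near specification would implicate 16S amplification, while an excess would point to the material or uneven recovery, so request another lot, though it may behave the same.

Keep your original lysis, since going gentler to match this label only loses tough organisms. I'd ask your quality manager to release the cohort on the established standard, stool repeat, blanks and upstairs result, recording a deviation and treating the new mix as informational until it has verified limits.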